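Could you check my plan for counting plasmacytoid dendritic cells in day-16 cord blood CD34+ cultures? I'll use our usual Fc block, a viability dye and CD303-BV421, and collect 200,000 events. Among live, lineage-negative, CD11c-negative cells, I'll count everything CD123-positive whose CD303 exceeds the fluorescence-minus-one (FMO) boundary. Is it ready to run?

Sticky dead cells are the usual worry, but your viability gate handles them. My concern is a control that leaves out a whole reagent, because generic effects of the material then pass for specific activity. Beetle larvae lacking a digestive enzyme survive better even on boiled enzyme, probably because it feeds them, so a vehicle control exaggerates the value of catalysis.

Your FMO likewise treats all bound antibody as recognition, which could inflate your count severalfold. In these cultures, CD303 staining on CD123-intermediate cells can be mostly nonspecific, probably through CD64, despite a conventional block.

So first compare your block with human IgG plus TruStain FcX. Start with 2.5 µL each in 50 µL, titrating the IgG, for 15 minutes at room temperature, and stain without washing. Expect the intermediate signal to nearly vanish, and count only the CD123-high cells that stay positive.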